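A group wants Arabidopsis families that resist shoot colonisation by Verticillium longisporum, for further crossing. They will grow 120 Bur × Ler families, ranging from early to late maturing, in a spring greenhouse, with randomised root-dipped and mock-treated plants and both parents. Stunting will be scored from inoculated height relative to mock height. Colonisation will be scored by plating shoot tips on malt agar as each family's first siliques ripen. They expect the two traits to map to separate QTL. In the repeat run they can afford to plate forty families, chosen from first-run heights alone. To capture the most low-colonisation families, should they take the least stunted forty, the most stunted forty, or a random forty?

Height is useful here only if it carries information about fungus in the shoot tip. Taking the least stunted families assumes that less damage means less fungus, but stunting is a host response and need not track how far the pathogen has climbed. If the traits map to separate QTL, a random forty might seem as good as any. Separate QTL, however, do not guarantee uncorrelated traits, especially when the families differ widely in something that can influence both, namely the speed of development.

Verticillium longisporum enters through the roots, and its spread up the shoot is favoured by the host's transition to flowering and maturity. Fast-developing families are therefore likely to be readily colonised. Those same families extend their stems soon after inoculation, and can reach much of their final height before disease restricts growth. They may thus look nearly normal while carrying fungus to the tip.

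Slow families remain vegetative for longer, which tends to confine the fungus to the roots and stem base. Yet their infection is well established before bolting, so the whole period of stem elongation is exposed to its effects. They can be severely stunted while their tips remain clean. Maturity would then link greater stunting with lower colonisation.

Dividing by mock height removes inherent differences in stature, including the compact habit from Ler, but does not remove this difference in timing. Randomisation deals with greenhouse position only. Plating at first silique ripening matches developmental stage and gives late families more days in which to be colonised, which could weaken the relationship. Extra time need not produce extra spread, though, if ascent depends mainly on host development and slow families restrict it. The direction is an inference from the biology, and its strength is uncertain.

On balance, the group should plate the most stunted forty, which are the likeliest to be enriched for low colonisation. When choosing parents from them, they should favour families with clean tips relative to others of similar maturity, to avoid breeding merely for lateness.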